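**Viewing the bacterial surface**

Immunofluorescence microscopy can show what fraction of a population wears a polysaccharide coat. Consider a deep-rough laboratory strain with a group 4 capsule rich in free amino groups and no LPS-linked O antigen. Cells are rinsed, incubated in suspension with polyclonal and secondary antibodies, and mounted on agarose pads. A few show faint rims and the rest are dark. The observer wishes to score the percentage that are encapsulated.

Fix such cells before any rinsing or labeling. Pellet them gently once, resuspend in PBS containing 0.5% formalin, and agitate overnight at room temperature. Living cells probably shed their loose coat during handling, so dark cells may have been encapsulated, and later fixation cannot restore them. Although formaldehyde attacks amino groups, that reaction probably secures the capsule, and polyclonal recognition can survive it. Support comes from a single polymer, so compare fixed and living portions alongside polymer-negative cells, and shorten fixation if the rims fade.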